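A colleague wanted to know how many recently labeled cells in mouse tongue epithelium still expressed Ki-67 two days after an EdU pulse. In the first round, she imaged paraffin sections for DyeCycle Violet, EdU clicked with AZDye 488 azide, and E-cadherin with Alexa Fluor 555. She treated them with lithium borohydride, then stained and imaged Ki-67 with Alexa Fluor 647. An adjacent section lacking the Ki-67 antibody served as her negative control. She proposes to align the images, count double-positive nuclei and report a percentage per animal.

Her analysis is appropriate, and she can go ahead.

Counts like this become misleading when a marker is imaged after the click in the channel that EdU already occupies. Clicked AZDye 488 survives repeated borohydride treatment in mouse paraffin sections, so a later green antibody would appear to stain the EdU-labeled nuclei whether or not they contained its target.

She detected Ki-67 with Alexa Fluor 647. That far-red channel is well separated from AZDye 488, so the surviving EdU fluorescence does not contribute to her Ki-67 measurement. Nothing from the first round occupied far red, either. There is no reason to change the staining order, repeat the experiment or subtract an EdU contribution.

The ordinary workflow is all she needs.

1. She should align the two rounds using DyeCycle Violet, which remains visible after borohydride, and exclude folded or detached areas.
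2. She should outline nuclei from the DNA image and use E-cadherin to restrict the count to epithelium. The crowded basal layer deserves a visual check, because merged neighbors can be scored as one cell.
3. She should identify EdU-positive nuclei in the first-round green image.
4. She should set the far-red cutoff using her negative control and apply it consistently to images acquired with the same settings.
5. For each mouse, she should calculate 100 × (nuclei positive for both EdU and Ki-67) / (all EdU-positive nuclei), pooling that animal's fields.
6. She should summarize those percentages with animals as the replicates.

Her report should state the two-day interval and the threshold, since the percentage depends on both timing and staining sensitivity. If she sees bright green nuclei during the second round, that is expected and has no bearing on the far-red count. The result can be read just as she intended, as the share of labeled epithelial cells with detectable Ki-67 at collection.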